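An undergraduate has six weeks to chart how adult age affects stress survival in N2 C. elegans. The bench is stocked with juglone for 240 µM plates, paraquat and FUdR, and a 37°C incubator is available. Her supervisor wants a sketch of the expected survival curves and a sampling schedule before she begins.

**1. What should she sketch for days 1, 3 and 12?**

On juglone, she should tentatively show day 3 surviving longest, day 12 next and day 1 shortest, because resistance can rise before declining. At 37°C, early adults should outlast old ones. The time axes should stay schematic until she runs a pilot, since the juglone order comes from one laboratory and others disagree about early changes.

**2. Which schedule would reveal the decline?**

She should stagger cohorts for simultaneous testing on days 1, 3, 5, 8 and 12, scoring fresh juglone plates hourly in at least three biological replicates of twenty worms per age. The observed peak becomes her baseline. Using only days 1 and 12 could make a loss look like a gain.

**3. Would poor day 1 survival prove that young worms absorb more juglone?**

No. Uptake is untested, and defenses may still be developing. She should repeat the result and compare age rankings on paraquat and under heat, treating a reversal found only on juglone as specific to that assay.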